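A Wright–Fisher fit is meant to reveal how often a beneficial variant arises and how much it helps. Imposed on a continuous culture, its simplified generations can match a strongly favoured variant's spread closely while overestimating how often it arises.

Similarly, a Gaussian process draws a smooth curve through simulated free energies. Fix its noise allowance too low, and it turns wiggly to chase the leftover scatter. In both, a wrong assumption resurfaces in whichever parameter can move.

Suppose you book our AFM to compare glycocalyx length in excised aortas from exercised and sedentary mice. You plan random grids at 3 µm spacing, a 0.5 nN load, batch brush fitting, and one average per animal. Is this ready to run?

Batch fitting assumes a brush under every contact, as those fits assumed a life cycle or a noise level. Here length and modulus take up the error. Excised endothelium is partly bare, and bare sites return a spurious short brush on a stiff cell. Your averages would be too short and too stiff, and a coverage difference would pass for a thickness difference.

Before running, we ask you to add a classification step. Keep hundreds of curves, including those without a modulus plateau, and fit a two-component Gaussian mixture to log length and log deep modulus. Confirm that the clusters are distinct and form patches. Report each animal's covered fraction separately, and calculate length only from the long, soft, covered sites.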